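How much does an uneventful test tell you? In adenine-requiring yeast, a bacterial protease sent into mitochondria detectably destroys its tagged targets only when adenine runs low. Nobody knows why, but anyone sampling well-fed cultures would think the tool broken.

Similarly, a DNA repair mutant that fails in cells can look normal among purified proteins. Slightly more salt exposes its defect while sparing the normal protein, possibly by straining weakened contacts. In both cases, a real difference stays hidden until a second condition is supplied. That brings me to your plan.

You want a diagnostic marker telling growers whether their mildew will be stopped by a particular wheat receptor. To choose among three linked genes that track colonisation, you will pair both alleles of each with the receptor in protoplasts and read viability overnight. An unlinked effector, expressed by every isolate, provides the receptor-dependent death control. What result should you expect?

Quite possibly, only the control will die. Your candidate wells resemble the well-fed yeast and the mild buffer, and the missing challenge is that shared effector. The likeness is one of logic only, so stressing the cells is no substitute for activating the receptor. A gene that dampens activation would show no difference between alleles, and you would reject your best marker.

When colonising isolates express a recognised effector, the locus that distinguishes them may encode a suppressor. Please therefore add, from the outset, wells containing receptor, a fixed dose of that effector and each candidate allele. Equalise DNA with a neutral construct, and keep receptor-only and receptor-free controls. Favour the gene whose colonising allele alone reduces death, with neither allele altering baseline viability, and check that those alleles predict colonisation across your collection.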